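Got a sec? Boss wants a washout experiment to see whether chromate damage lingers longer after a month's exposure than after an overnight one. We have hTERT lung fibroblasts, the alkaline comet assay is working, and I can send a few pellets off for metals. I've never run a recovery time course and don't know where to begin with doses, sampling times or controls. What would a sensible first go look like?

I'd compare 24 hours and four weeks at one mildly toxic dose, ending both exposures together, then sample at 0, 2, 6, 24 and 72 hours and seven days.

First, pilot 0, 0.1, 0.25, 0.5, 1 and 2.5 µM sodium chromate, running comets at 24 hours and following growth for ten days. Pick the highest dose that keeps growth above roughly 70% of control, probably 0.25 to 0.5 µM. If tails barely exceed background, try adding Fpg to reveal oxidised bases before committing a month. Chromate is carcinogenic, so buy a solution and collect the waste.

For the main run, replace the dosed medium every two or three days and count at each split. Carry untreated cells alongside to supply both your controls and an age-matched short arm. Give both arms fresh chromate 24 hours before washout, at equal density and volume, with a separate dish per time point. Add short-arm doses at about a third of your chosen dose and around 1 µM, for a better chance of comparable starting damage. Go lower as well as higher because repeatedly passaged cells can hold less chromium after weeks than after one day. That can happen in A549s but may not in fibroblasts, so check it with your pellets.

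At washout, rinse three times with warm PBS and add clean medium. Include untreated cells at every time point and a positive control in every electrophoresis run, such as 50 to 100 µM peroxide for five minutes on ice. Keep harvested cells cold and lyse promptly to stop repair. Score percentage tail DNA blind in 100 to 150 cells across duplicate gels, aiming eventually for three independent experiments.

Count cells and check viability throughout, because division and loss of damaged cells both mimic repair. If the arms regrow very differently, repeat with confluent cultures. For metals, send washed, counted pellets of about a million cells from both arms at 0 and 72 hours, plus an untreated one.

Plot the fraction of starting damage remaining after subtracting controls. Slower decline in the long arm supports your boss's idea, though a recovered comet doesn't exclude lingering chromium adducts, which the assay largely misses.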